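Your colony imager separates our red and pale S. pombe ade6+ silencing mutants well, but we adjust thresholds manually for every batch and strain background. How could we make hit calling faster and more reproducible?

Score each colony relative to controls on its own plate, then apply one fixed cutoff. That should remove most of the manual adjustment.

- Put at least four replicates of the red parent and a pale control such as clr4∆ on every plate, matched to the background and spread across positions. Match the endogenous ade6 allele too: with otr1R::ade6+, clr4∆ tends to be nearly white in ade6-M210 but pink in ade6-DN/N. Shades vary between labs, so check yours side by side.
- Lock exposure, lighting and white balance, and standardize adenine, incubation time and plating density. Defined medium with about 10 mg/L adenine avoids variation between yeast extract lots.
- Measure median redness in each colony's center, for example as CIELAB a*. If your software version doesn't offer that, process exported images in Fiji or CellProfiler.
- Rescale so that the red control is 0 and the pale control is 1. As a starting rule, call hits above both 0.2 and three robust standard deviations from the parent. Scores above 1 don't imply greater heterochromatin loss.
- Flag small colonies, which can look falsely pale, and reject plates where the controls overlap.

Tune the rule on a few previously scored batches, test it on others, then freeze it. You should only need to review borderline calls and restreak hits.

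If matched controls aren't available and hits are rare, use the plate median for each background as your baseline. This also works on old images, but fails on retest plates full of mutants.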